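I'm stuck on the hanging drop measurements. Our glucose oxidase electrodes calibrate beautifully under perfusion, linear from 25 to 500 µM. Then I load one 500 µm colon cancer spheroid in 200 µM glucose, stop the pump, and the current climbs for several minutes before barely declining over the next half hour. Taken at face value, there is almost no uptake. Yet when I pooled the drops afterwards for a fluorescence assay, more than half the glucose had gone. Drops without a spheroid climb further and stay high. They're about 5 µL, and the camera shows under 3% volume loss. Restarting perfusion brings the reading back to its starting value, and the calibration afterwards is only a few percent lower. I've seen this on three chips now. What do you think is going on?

My best bet is hydrogen peroxide accumulating in the drop. Your electrode detects peroxide made by glucose oxidase, and some escapes the enzyme layer. Perfusion washes it away, but with the pump stopped it builds up and adds current, masking the fall in glucose. That explains the rise in empty drops and the reset with flow. The spheroid lowers the trace by consuming both glucose and peroxide, so simple blank subtraction won't be reliable.

I'd work through these in order:

1. Test for peroxide with an enzyme-free, hydrogel-coated electrode in the drop, or by repeating an empty drop with catalase, starting around 100 to 500 U/mL. If the enzyme-free current rises or catalase removes the climb, you have your answer. Keep catalase in both samples and standards, since it can lower sensitivity, or add it in an outer hydrogel layer. It also protects the spheroid from oxidative stress.

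2. If the climb disappears but uptake still looks low, suspect a diffusion gradient. The spheroid sits at the bottom of the drop, and if the electrode is at the top, depletion takes tens of minutes to reach it, whereas pooling mixes everything. Gently mix a drop at the end and look for a step down. Shallower drops or a diffusion model would address this.

3. If both tests are negative, check whether the drop warms when flow stops, since sensitivity rises by a few percent per degree. Use a fine thermocouple, and preheat the perfusate if needed.

Also run the fluorescence assay on empty drops held for the same time, because the sensor itself consumes glucose. If the assay is peroxide-based, include a control without its glucose oxidase, and remove any added catalase with a 10 kDa filter.

If peroxide remains, recalibrating under stopped flow won't fix it, so model it. Record for several hours, multiply background-subtracted current by V(t)/V0 to correct for evaporation, and fit a·exp(−kP·t) + c·exp(−kt). Measure the clearance constant kP by stopping flow on peroxide alone, which identifies the other exponent, k, as glucose depletion. Subtract the enzyme's share, roughly S/(F·V0) for calibration slope S and Faraday's constant F, and multiply by the amount of glucose in the drop to get uptake. The model assumes good mixing and first-order uptake and ignores peroxide removal by cells, so treat its rates as estimates.

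Losing half the glucose means roughly 500 pmol in 35 minutes, which is plausible for that spheroid. Until the two methods agree, I'd use the blank-corrected endpoint assay for your rates.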